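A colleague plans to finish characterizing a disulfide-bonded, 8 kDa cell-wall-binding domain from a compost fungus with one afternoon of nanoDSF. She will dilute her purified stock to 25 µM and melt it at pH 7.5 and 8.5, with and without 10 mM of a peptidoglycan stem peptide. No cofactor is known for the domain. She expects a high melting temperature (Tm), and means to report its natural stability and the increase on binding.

A quick result could credit the domain with stability that belongs only to this preparation. The corresponding domain of Trichophaea saccata GH24 muramidase melts at a more ordinary temperature after Chelex treatment, probably because it loses stray metal. Hers might do likewise, and untreated melts would never show it.

I recommend adding a treated set alongside the planned one. She should divide her stocks and leave half as they are. Because fresh Chelex is alkaline, she must wash it and equilibrate it in each assay buffer until the pH is steady. Protein, buffer and peptide then get separate portions of resin, with about 50 mg/mL and an hour of gentle mixing as a starting point. The peptide matters: at 10 mM, a 0.1 mol% metal impurity would contribute 10 µM metal against her 25 µM protein.

After removing the resin, she should work in metal-free plastic and confirm pH and protein concentration. At both pH values, she should run treated and untreated protein, with and without the matching peptide, in triplicate at one concentration and ramp rate.

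The effect of treatment is Tm(untreated) − Tm(treated). If it lies within replicate scatter, her original approach stands. A larger drop needs two more melts, since resin might also alter the buffer or protein. Untreated protein with about 1 mM pH-matched EDTA should fall similarly, and treated protein with about one equivalent of zinc should recover. Failure of either calls for examining other metals, pH and damage before trusting the treated value.

A lower baseline need not undo her binding result, as the Trichophaea domain keeps its triglycine shift after treatment at pH 8.5. Once the controls pass, she should report the treated baseline and Tm(treated, with peptide) − Tm(treated, alone), specify the treatment, and mark the other values "as purified".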